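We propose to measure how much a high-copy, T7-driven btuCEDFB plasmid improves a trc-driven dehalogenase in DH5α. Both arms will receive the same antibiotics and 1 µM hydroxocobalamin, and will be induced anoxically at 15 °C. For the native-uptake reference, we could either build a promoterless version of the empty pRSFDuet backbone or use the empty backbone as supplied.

**Review.** Unequal antibiotic stress is no concern, since selection is matched.

A reference that retains a supposedly dormant promoter did make me pause, because slight activity summed over many copies can lift a baseline. That is probably why the full helper works without T7 polymerase. However, stray transcription can only make transporter if there are transporter genes to read, and the empty backbone has none. Deleting its promoter would remove no uptake capacity.

Use the backbone as supplied, and compare product formed per amount of cells. Keep the host too: trc in DH5α can substantially outperform BL21(DE3), so the reference should be usefully active, and the helper may roughly double its cobalt loading and activity.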